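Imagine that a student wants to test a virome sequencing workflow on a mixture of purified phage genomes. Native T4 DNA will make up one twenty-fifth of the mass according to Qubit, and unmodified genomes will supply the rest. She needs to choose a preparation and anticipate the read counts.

Glucosylated, hydroxymethylated T4 DNA gives roughly two to three and a half times its Qubit-based share in single-stranded ligation libraries.

**What share should she anticipate?** She should expect about 8–14%, although the recipe says 4%.

**Would multiple displacement amplification serve her better?** No, it would leave almost no T4 reads.

**What should she do before faulting the library?** She should RNase-treat and clean T4 alongside lambda, then compare their NanoDrop-to-Qubit ratios. A much higher ratio for T4 makes quantification the likely culprit. She should stay with ligation and budget for the surplus.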